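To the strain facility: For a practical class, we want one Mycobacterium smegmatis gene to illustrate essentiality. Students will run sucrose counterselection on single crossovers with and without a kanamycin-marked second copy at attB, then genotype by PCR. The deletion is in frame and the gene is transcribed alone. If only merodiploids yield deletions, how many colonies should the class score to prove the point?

Reply: Polarity is the usual worry, but this transcript has no downstream genes. My concern is that your proof would rest on colonies failing to appear. Whenever detection demands something beyond the property being tested, real positives can drop out. Yeast can correctly repair a broken nutritional gene yet, for unknown reasons, fail to grow on the plates meant to reveal that repair.

Your mutant must arise, compete and survive sucrose, and the second copy might help only with those steps. More colonies would then strengthen a false claim.

A deletion recovered only in a merodiploid can be fully viable, so test that before fixing class numbers. Transform a confirmed deleted merodiploid with equal amounts of empty or gene-carrying hygromycin-marked attB vector. Select on hygromycin alone, screen for kanamycin sensitivity, and verify by PCR and Southern blot. If only the gene-carrying vector swaps in, keep your example. If both swap readily, you have the null and need another gene.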